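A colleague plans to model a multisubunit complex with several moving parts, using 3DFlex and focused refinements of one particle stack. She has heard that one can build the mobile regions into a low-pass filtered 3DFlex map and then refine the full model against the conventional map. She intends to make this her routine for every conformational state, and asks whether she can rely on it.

The usual practice is to accept a good masked FSC and refine straight against the 3DFlex map, which overlooks the spurious high-resolution correlation that some reconstructions reveal only without the mask. Atoms may then be fitted to untrustworthy detail.

Her alternative is practicable and preserves the clearer view of mobile subunits. Whether it yields better coordinates is another matter, and she should not assume so. Nor should it be automatic, since even two states of one complex can differ in whether they need it.

For each state, she should plot unmasked and tightly masked FSCs to Nyquist for both refinements and compare the densities. Where only the unmasked 3DFlex curve levels off above zero or climbs, she should filter slightly coarser than the mobile regions' local resolution, comfortably clear of that feature. She can fit known or predicted structures into those regions, then build the rest and refine everything against the conventional map. Where the unmasked curves are clean, she should skip the workaround and take the better density.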